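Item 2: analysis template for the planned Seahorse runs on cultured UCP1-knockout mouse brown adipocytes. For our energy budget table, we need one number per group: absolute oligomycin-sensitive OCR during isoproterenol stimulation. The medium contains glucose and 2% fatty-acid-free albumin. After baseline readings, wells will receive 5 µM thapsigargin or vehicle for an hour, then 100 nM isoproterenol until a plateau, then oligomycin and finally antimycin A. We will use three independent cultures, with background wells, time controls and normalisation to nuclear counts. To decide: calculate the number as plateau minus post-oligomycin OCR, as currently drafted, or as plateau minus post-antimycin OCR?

Oxygen consumption at the isoproterenol plateau has three components: respiration that drives ATP synthesis, respiration that balances proton leak, and non-mitochondrial consumption. Oligomycin removes the first, and antimycin A removes the second as well. For an illustrative plateau of 200 pmol/min, falling to 100 and then 20, the two subtractions give 100 and 180. The extra 80 is leak. Deleting UCP1 does not make this term negligible, because the inner membrane has other routes for proton conductance.

Fatty acids released by lipolysis could increase that leak between readings. However, 2% albumin is about 300 µM, with several binding sites per molecule, giving roughly millimolar capacity. A 200 µL well can therefore bind on the order of 200 nmol, against a likely release of a few to a few tens of nanomoles. Albumin is in excess, and waiting for a plateau, with time controls alongside, covers residual drift.

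The same albumin may bind some thapsigargin, but 5 µM is hundreds of times the concentration needed to inhibit SERCA, so even extensive binding should leave enough. An hour is also long beside the minutes needed to empty calcium stores. In any case, drug availability would affect the treatment response without favouring the antimycin subtraction.

Glucose allows glycolysis to replace some ATP after oligomycin, which helps sustain the cells during the few measurement cycles required. Glycolytic ATP would matter if the table claimed total ATP turnover, but the requested entry is an oxygen flux. Similarly, oligomycin raises membrane potential and hence leak somewhat, so the difference can understate the respiration previously devoted to ATP synthesis. It is still the oligomycin-sensitive rate as defined.

Non-mitochondrial consumption appears in both readings and cancels. Background wells handle the instrument's contribution, nuclear counts handle differences in cell number, and the three cultures supply independent replicates. None of these terms calls for an additional measurement.

Keep the template as drafted: plateau minus post-oligomycin OCR, normalised to nuclear count and averaged across the three cultures for each group.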